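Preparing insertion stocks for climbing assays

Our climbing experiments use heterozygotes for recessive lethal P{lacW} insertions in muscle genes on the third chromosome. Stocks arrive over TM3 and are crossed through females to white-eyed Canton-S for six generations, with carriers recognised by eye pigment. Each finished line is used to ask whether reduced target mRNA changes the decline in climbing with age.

1. Breed every eye shade separately, comparing flies of matching age and sex. Hidden second insertions can recombine away, and yours may be paler.
2. Choose lines by PCR across the transposon–gene junction after founders breed. Lethality cannot decide, because both insertions may kill homozygotes.
3. Cross until one pigmented shade remains, then regenotype, because positive founders may carry both.
4. Measure mRNA last, because altered expression does not prove identity. Wrong lines can overexpress the target, and correct ones may fall by only a quarter.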